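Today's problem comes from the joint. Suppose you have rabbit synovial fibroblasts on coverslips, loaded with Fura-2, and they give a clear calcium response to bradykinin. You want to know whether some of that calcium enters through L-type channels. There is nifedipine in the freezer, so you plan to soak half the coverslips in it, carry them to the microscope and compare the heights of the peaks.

Ask yourselves what happens during that soak. Nifedipine can raise calcium in some non-excitable cells, even at 1 µM. A lifted baseline or a depleted store then shrinks your peak, and you mistake that for channel block. The evidence in fibroblasts is thin, so you have to ask your own cells.

Begin by depolarising them with about 50 mM KCl, replacing equimolar NaCl, and follow with bradykinin. If they answer only to bradykinin, an L-type contribution is unlikely.

If potassium does evoke entry, take a fresh coverslip. Record two drug-free minutes, then keep imaging through five to ten minutes of light-protected 1 µM nifedipine. Subtract each cell's pre-drug mean ratio from its trace, and compare with vehicle.

Did calcium rise, even briefly? Then nifedipine cannot settle your question, and you need a structurally unrelated blocker, also tested alone. Did it stay flat? Now you may add bradykinin, with the drug still present. You can claim L-type involvement when a blocker that does nothing alone reduces both the potassium and the bradykinin responses.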